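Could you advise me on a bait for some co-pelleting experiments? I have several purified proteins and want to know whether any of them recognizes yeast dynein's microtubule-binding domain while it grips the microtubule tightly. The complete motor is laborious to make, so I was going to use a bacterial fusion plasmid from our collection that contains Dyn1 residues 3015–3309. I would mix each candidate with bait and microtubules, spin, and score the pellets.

Make your bait by grafting Dyn1 3097–3220 onto the coiled coil of seryl-tRNA synthetase (SRS). Place it directly between 23 residues of the outgoing SRS helix and 29 of the return helix, without flexible linkers.

Your stored fragment behaves as though its stalk helices sit in the weak 89:82 alignment. It may recruit less partner even when equally abundant on microtubules, so adding more would not make a negative trustworthy.

For candidates that might touch the stalk, use 3019–3309 on SRS. Dropping those four residues gives the 85:82 alignment, but full strong binding also requires a K3077C/A3250C disulfide, kept away from reducing agents.

Before screening, titrate excess polymerized tubulin T and fit fraction bound = Bmax × T/(Kd + T). The graft should give about 1 µM, with the old bait roughly an order of magnitude weaker. Run each candidate without bait and with a kinesin–SRS control. Because the graft's conformation is only inferred from affinity, check hits against the whole motor domain, both without nucleotide and with ATP plus vanadate.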